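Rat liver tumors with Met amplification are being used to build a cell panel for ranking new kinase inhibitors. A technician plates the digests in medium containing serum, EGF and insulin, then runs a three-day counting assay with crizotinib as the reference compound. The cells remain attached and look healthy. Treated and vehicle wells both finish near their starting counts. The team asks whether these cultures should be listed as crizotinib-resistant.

**1. Do the counts justify that label?**

No. The controls did not grow, so there was almost no proliferation to inhibit. Amplified Met can still require hepatocyte growth factor (HGF). Stroma can provide this ligand in the animal, and serum, EGF and insulin may not replace it.

**2. How should the next cultures be started?**

Include 250 ng/mL HGF on the day of digestion and thereafter, keeping a smaller dish without it. Waiting risks takeover by non-amplified cells. Compare Met copy number in early passages with the tumor, bank cells, and then reduce HGF as far as growth and amplification allow.

**3. What assay would settle the matter?**

Run vehicle and 500 nM crizotinib for three days, each with and without HGF, and include a non-amplified line. Compare log2(final count/starting count) within each HGF level. Ligand-dependent, sensitive cells should gain doublings with HGF and lose that gain under drug, with phospho-Met following suit. The supporting mouse evidence is slight and other labs report mixed outcomes, so use this comparison to check whether the rat cells need HGF.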